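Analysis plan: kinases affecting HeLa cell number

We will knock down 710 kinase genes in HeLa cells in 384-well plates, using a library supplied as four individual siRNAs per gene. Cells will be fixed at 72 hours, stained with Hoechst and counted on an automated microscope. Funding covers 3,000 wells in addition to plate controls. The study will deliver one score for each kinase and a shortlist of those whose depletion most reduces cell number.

Design. Each kinase will receive one well containing its four siRNAs at 5 nM each. We will run the library twice, with independent transfections, using 1,420 wells. Separate wells would consume 2,840 for a single pass, although their average may rank genes no more reproducibly than the pool does.

Quality control. We will plot the replicates against each other and investigate discordant plates. If agreement is good, there will be no third run. The dominant error is expected to be sequence-specific off-target activity, which another run would simply reproduce.

Scoring. Counts will become y = log2(count + 1). Within each plate, we will calculate z = (y − m)/(1.4826 × d), where m is the median of y across library wells and d is its median absolute deviation. Genes will be assigned to plates at random, since this scaling assumes that most on a plate have little effect. Kinases will be ranked by the mean of their two z values.

Format check. Pooling has limited support, and some groups favor singles, so we will test it in our hands. Sixty randomly chosen genes will also be screened as duplicate singles, using 480 wells. Four independent siRNAs per gene from another vendor, also in duplicate, will take 480 more and be averaged as a reference. We will correlate each format with that reference and bootstrap over genes for an interval on the difference. We expect low correlations and will detect only a large difference. Pools will stand unless singles clearly outperform them.

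Follow-up. Of the remaining 620 wells, 600 will test the top 75 kinases with four new sequences each, separately and in duplicate. These plates will be normalized to nontargeting controls because they are enriched for hits. A kinase will enter the shortlist when several new sequences reproduce its effect. Concordant pool duplicates alone will be reported as unvalidated.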